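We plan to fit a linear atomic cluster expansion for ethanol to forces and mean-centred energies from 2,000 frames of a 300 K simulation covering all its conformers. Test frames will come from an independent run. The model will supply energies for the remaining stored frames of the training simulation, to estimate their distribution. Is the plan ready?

Near-duplicate frames often flatter a test score, but the independent run takes care of that.

The plan does impose a baseline, and fitted terms can be distorted in making up for an imposed value. Presetting how many points attract people's memories of dot positions, for example, can misplace those points. Here, centring makes free atoms as stable as ethanol. Probably because the fit then builds no binding well, it can turn an unsampled barrier into a drop, which is why models meant to extrapolate need isolated-atom references.

That failure requires geometries outside the training distribution. Every frame to be evaluated here comes from the very simulation that was sampled for training, so the task is pure interpolation, where centring is reasonable and even scores slightly better. Go ahead: subtract the mean, fit energies and forces together, assess the test frames as usual, and add the mean back for total energies.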